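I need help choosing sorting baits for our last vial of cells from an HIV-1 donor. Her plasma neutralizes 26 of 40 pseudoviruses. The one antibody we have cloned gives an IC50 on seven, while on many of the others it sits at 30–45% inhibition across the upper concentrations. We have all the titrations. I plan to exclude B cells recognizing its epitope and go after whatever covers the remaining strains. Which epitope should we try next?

First establish that a second specificity is needed. Curves that settle at 30–45% have no IC50, so your apparent coverage gap may consist of viruses this antibody recognizes. Your gate could discard the very lineage you want.

Refit inhibition against concentration c as T/[1 + (m/c)^h], letting plateau T, midpoint m and slope h vary. Across the panel, calculate absolute IC20 = m × [20/(T − 20)]^(1/h), accepting only reproducible, dose-dependent curves that exceed 20% within the tested range. This threshold has little validation, so check that an irrelevant antibody never reaches it and weak neutralizers stay narrow. Raise it above any control noise.

Next, compare sensitive strains with plasma positives and calculate Spearman's correlation of IC20 with ID50, tying resistant strains as weakest. If overlap is good and the correlation strongly negative, confirm that antibody-resistant epitope mutants also lose plasma sensitivity.

If they do, bait for this same epitope. Your clone cannot produce those plasma titers alone, and stronger relatives are likely, though not guaranteed. Look elsewhere if substantial plasma activity remains unmatched.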